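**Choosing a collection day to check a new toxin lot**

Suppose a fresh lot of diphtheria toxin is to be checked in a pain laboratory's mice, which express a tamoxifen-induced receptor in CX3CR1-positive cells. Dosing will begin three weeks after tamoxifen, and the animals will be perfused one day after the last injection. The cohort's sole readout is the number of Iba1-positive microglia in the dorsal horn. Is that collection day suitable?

The endpoint here is a direct count of spinal microglia. Early time points become a problem when pain behaviour is attributed to microglia, because dorsal root ganglion macrophages can be depleted at the same time. Their loss does not confound a check of whether microglia have disappeared from a spinal section, and peak depletion is the right time to look.

Perfuse on day 1 as planned, count matched dorsal horn sections against toxin-only controls, and accept the lot if depletion meets your usual standard.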